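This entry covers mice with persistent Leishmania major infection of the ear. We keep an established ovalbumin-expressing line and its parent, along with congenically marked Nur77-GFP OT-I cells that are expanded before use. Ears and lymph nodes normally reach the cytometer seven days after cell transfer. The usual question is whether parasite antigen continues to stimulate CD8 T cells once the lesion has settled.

Base the call on division-dye dilution relative to parental-line infection. At this late harvest, GFP may miss a severalfold difference in division.

1. Match the two infections in duration, because inflammation alone can drive proliferation.
2. Stain cells with CellTrace Violet after expansion and inject promptly, so that dye loss reflects division in the mouse.
3. Keep ear, draining node and distant nodes separate. Never treat distant nodes as negatives, since they can contain just as many divided donors despite a weak parasite PCR signal.
4. Select donors by congenic marker, because repeated division erases the dye. Use host CD8 cells to define dye-negative.
5. Compute the percentage of donors that are dye-negative, then subtract the parental group mean from the ovalbumin group mean for each node type. A repeatable excess, analysed with experiment as a block, indicates antigen-dependent stimulation, although it does not locate it.
6. Compare GFP between the infections before using it. Its weakness is known from one Toxoplasma model and needs checking here.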